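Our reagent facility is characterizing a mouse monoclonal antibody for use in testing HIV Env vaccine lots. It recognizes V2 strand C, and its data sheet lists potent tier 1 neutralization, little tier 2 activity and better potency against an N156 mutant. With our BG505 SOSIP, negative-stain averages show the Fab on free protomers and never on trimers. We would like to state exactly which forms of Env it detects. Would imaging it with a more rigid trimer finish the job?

The usual approach is to use the most tightly closed trimer available, but that can conceal the very binding you need to document. You might then label the antibody protomer-specific or trimer-breaking when it also recognizes assembled, occluded-open Env. In that form, V1V2 still shields V3, but the protomers have rotated apart enough to uncover more of V2.

The best clue on your data sheet is the better potency without N156, a glycan that steadies the apex. The tier preference and strand C mapping agree. I would proceed as follows.

1. Build a reconstruction from the existing protomer complexes and superimpose it on closed and occluded-open trimers. If only the closed neighbors obstruct the Fab, you probably need a more open antigen.
2. Order a soluble N156Q trimer with its stabilizing changes and N160 preserved. This is the change most likely to bring whole complexes into view.
3. Assay PGT145 binding before committing the batch. Take particular care with BG505, where other substitutions at N156 can cripple PGT145 recognition or increase non-native particles. That does not settle how N156Q behaves. Use PGT145 affinity if binding is retained, or consider 2G12 once you have shown that it binds. Finish with size exclusion.
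4. Proceed only after EM shows intact trimers without Fab. Examine those images for spontaneous opening too.
5. Initially, combine 36 µg of Fab with 10 µg of trimer in 100 µL at 22°C overnight. Dilute, give it five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Treat the matched parent identically to test the glycan's effect.
6. See which trimer model fits the map, and whether the protomer complex has the same footprint and orientation.

Report the state bound, without claiming that the antibody traps or causes it. Experience is confined to a few macaque Fabs at low resolution, so your mouse antibody may differ. If BG505 fails, try another strain and repeat steps 3 and 4.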